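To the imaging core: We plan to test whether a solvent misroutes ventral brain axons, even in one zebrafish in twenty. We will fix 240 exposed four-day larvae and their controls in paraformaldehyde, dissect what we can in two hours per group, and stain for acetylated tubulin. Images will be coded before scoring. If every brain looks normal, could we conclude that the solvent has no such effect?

Biased scoring is the usual objection, but your coding takes care of that. My concern is that each specimen must pass through someone's hands within a fixed time. Wherever that is so, handling speed sets the sample size, however much material is collected, and uncommon events slip through.

At roughly five minutes per dissection, you would see 24 exposed brains. A defect affecting one fish in twenty would be missing from such a sample nearly a third of the time, so you could wrongly clear the solvent.

You can avoid dissection if you change the fixative. Larvae fixed in trichloroacetic acid (TCA) and briefly treated with collagenase fall apart, leaving intact brains that stain well for acetylated tubulin. TCA precipitates proteins without cross-linking them, which probably makes connective tissue easier to digest.

Fix both groups overnight at 4°C in 2% TCA in PBST (phosphate-buffered saline, or PBS, with 1% Triton X-100). Wash, then rock in 1 mg/mL collagenase in PBS for 10–20 minutes. Stop with PBST washes as soon as the bodies start to break, and swirl gently in a dish to release the brains. Bright-field detail and some antigens suffer, so score by tubulin fluorescence. Recovery has not been quantified, so pilot a small batch, and base your conclusion on the number of intact brains actually scored.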